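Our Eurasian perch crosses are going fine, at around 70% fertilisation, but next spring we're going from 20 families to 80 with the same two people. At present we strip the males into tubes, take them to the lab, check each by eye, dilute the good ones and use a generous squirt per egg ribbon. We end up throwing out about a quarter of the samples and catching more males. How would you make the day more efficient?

I'd move the male work to the day before, so that spawning day is spent only on eggs, and tackle the discarded quarter at collection. The likeliest cause is urine, which activates sperm prematurely and goes on harming them during the trip to the lab. Anaesthetise each male, dry the vent, press out the urine and draw the milt through a fine catheter into a syringe. Dilute it at the tank, about 1:9 in a cold perch extender such as modified Kobayashi solution, and keep it in shallow layers at 4°C. If urine still gets in, try preloading the syringe with some of the extender, then top up once you know the milt volume. The benefit in perch is uncertain, so compare next-day motility with both methods on a few males.

Check the samples in one sitting, with a simple pass mark such as 70% motile, since milt that looks contaminated may still be usable. Collect about 15% more than you need, and hold tagged reserve males close by. Recheck each sample quickly before use.

Replace the squirt with a pipetted dose per weight of ribbon. About 200,000 sperm per egg is a reasonable start, and counting ten males will give you a working volume. On the first few females, split ribbons to compare that dose and overnight storage with your present method. If stored milt does worse, collect first thing that morning and screen beside the tanks.

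Have one person strip and weigh while the other fertilises and records, using prelabelled bowls in batches of four to six. Ovulation will probably set the pace, so sort females by oocyte stage, spread them over several days and make sure you have 80 separate incubation places.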